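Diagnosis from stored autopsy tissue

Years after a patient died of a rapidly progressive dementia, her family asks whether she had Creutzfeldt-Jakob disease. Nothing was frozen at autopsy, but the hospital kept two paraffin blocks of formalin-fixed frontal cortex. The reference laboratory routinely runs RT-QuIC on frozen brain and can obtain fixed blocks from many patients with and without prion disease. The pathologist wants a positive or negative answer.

Dewaxed brain amplifies at concentrations that would inhibit the assay with frozen brain, but at these dilutions, 10⁻² and 10⁻³, prion-free specimens can also react. Loading heavily to offset the archive's roughly thousandfold lower activity therefore invites misdiagnosis. Laboratories differ in whether their negatives react, for unsettled reasons, so examine your own.

Clean cutting comes first. Shave off each block's exposed face with a new blade, then take the sample with another new one. Otherwise, prions left by an earlier block may enter the tube.

Next, titrate confirmed cases, some of them weak, from 10⁻² to 10⁻⁸ beside several dozen negatives, since a few could miss sporadic reactions. Process everything alike, including any formic acid treatment, which reduces seeding. Cleanly recut and retest reacting negatives before going further, or contamination may push you to dilute away real cases.

Adopt the one dilution that separates the groups best. The starting candidate is 10⁻⁴ relative to tissue, meaning a thousandfold dilution of 10% homogenate, in PBS with 0.1% SDS and N-2 supplement. Seed four wells, each with 2 µL into 98 µL of reaction mix.

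Score each specimen by averaging its wells' maximum fluorescence. At the adopted dilution and fixed reader settings, the threshold is the mean of the negatives' scores plus five standard deviations. Verify both choices on independent known specimens, because the set used to choose them flatters their performance.

The patient is positive if her score exceeds the threshold and at least two wells rise. If only one rises, add four wells and assess all eight. Also test a clean recut, as chance signals may disappear while carry-over can return even in fresh homogenate.

Dilution sacrifices some weak cases, so reactivity seen only at 10⁻² or 10⁻³ warrants immunohistochemistry. The 10⁻⁴ starting value rests on limited evidence, and these settings do not apply to frozen tissue or fluids.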